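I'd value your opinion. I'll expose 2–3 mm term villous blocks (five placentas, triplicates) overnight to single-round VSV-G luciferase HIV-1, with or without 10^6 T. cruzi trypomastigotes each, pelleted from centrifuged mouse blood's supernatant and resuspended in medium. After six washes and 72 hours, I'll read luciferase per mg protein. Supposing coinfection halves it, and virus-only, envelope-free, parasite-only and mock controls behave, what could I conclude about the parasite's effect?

If I imagine this conclusion proving wrong despite good controls, I arrive at the parasite preparation. Mouse platelets and white cells could pellet with the trypomastigotes, and the parasite-only control has no viral signal for them to suppress.

Could they halve luciferase, though? The first spin should remove most white cells, and pelleting discards most plasma. Platelets may well remain numerous, but chemokines that block HIV entry act on gp120 or its coreceptors, which VSV-G bypasses, and mouse interferons generally act poorly on human cells. I think a twofold effect from carryover is unlikely, although identically processed uninfected blood would be a reasonable check.

I also wonder about the denominator. A million parasites contribute roughly a few micrograms of protein against hundreds per block, nowhere near the doubling required. Tissue injury could lower the signal too, but it would have to disable about half the reporter-producing cells, which I would expect to show if your parasite-only blocks are checked for integrity.

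I would conclude that T. cruzi exposure most likely reduces single-round HIV-1 transduction in these villi by about half. The effect lies somewhere between VSV-G-mediated entry and reporter expression, and does not establish anything about native HIV entry, viral spread or transmission to the fetus.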